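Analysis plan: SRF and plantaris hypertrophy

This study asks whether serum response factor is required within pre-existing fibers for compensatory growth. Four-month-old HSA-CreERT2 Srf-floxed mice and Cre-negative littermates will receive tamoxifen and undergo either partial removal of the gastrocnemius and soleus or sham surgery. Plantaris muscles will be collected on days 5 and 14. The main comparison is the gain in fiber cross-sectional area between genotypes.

Gains in area come from both resident nuclei and fusing progenitors. Since postoperative tamoxifen may also delete Srf in differentiating progenitors, confounding the two, only mice dosed solely on days −18 to −14 will enter the primary analysis. We will report re-expression in situ and estimate intact myonuclei as 1 − e × N0/N1 (e, initial recombination efficiency; N0 and N1, sham and overloaded nuclei per fiber). Preserved growth with marked re-expression will count as inconclusive. Published support is sparse and inconsistent, so we will examine day 5 sorted myogenic cells for deletion.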